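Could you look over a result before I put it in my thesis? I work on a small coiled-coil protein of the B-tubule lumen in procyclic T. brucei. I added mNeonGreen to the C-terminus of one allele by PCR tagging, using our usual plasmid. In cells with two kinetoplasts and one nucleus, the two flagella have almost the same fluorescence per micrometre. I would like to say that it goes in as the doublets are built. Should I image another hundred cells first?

Spend that time on a second cell line. Extra cells would only sharpen your measurement of this fusion, whose timing may differ from the native protein's. C-terminal tagging can abolish enrichment in the old flagellum without spoiling axonemal localisation. Replacement of the regulatory 3′ untranslated region (UTR) is one possible cause, and interference with binding partners is another. Few examples are known, so you need to test your own protein.

1. Fuse mNeonGreen to the N-terminus, leaving the 3′ UTR untouched.
2. Image both lines at the stage you already use, taking the posterior flagellum as new.
3. Calculate each cell's new-to-old ratio of background-subtracted fluorescence per micrometre, and graph it against new flagellum length, line by line.
4. If both lines stay close to one, write that the data support incorporation during assembly. If the N-terminal line alone has dimmer new flagella, suspect that your first tag concealed late addition.
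5. Settle any conflict with a specific antibody in wild-type cells, since N-terminal tagging usually replaces the 5′ UTR and can itself perturb the protein.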